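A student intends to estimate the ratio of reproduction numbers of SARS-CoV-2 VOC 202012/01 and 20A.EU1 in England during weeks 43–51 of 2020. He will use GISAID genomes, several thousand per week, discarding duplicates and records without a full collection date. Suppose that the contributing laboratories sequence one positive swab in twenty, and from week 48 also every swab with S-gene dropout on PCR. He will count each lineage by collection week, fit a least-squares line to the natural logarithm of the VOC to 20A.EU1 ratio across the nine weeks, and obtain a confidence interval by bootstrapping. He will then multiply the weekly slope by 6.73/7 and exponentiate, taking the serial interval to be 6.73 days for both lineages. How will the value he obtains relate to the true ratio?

A viral genome's route into the database depends on what happens at PCR. A 20A.EU1 genome normally amplifies at the S target and has a one-in-twenty chance of being sequenced throughout. A VOC genome carries the spike 69–70 deletion, which causes dropout, so its chance jumps from one in twenty to certainty in week 48.

The recorded ratio is therefore inflated twentyfold in the last four weeks, adding ln 20, about 3.0, to those points. With weeks centred on 47, the fitted slope gains 3.0 × (1 + 2 + 3 + 4)/60, or 0.50 per week. Multiplying by 6.73/7 and exponentiating gives a factor of about 1.62.

Health worker screening could also skew the sample, but it is blind to lineage. A constant skew changes only the intercept, and matching this bias would require an implausibly large drift.

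The student will therefore overestimate the ratio by about 60%, so a true 1.5 would appear as roughly 2.4. The factor would be smaller if only some swabs underwent S-target PCR. Bootstrapping will not remove the bias. He should use only randomly selected genomes or, under the stated scheme, divide VOC counts from week 48 onward by twenty.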